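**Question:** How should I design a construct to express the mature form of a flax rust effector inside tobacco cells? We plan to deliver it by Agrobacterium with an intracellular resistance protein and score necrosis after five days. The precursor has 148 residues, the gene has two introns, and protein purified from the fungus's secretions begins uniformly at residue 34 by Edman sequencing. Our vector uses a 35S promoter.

**Best answer:** You will be cutting off a segment to remove one function, export, so ask what else goes with it. When two functions rely on the same piece, losing it disables both. Mutating a membrane protease's catalytic residues, for instance, can also stop it from holding and protecting a partner.

With effectors, cutting at an unusually distant predicted site can abolish recognition, probably because the deletion runs into the mature protein. That requires a boundary that might be misplaced. Yours comes from sequencing the secreted protein itself, so removing 33 residues discards only what the fungus discards.

Make the ordinary mature construct. Amplify from spliced cDNA, put a start codon before coding nucleotide 100, and continue through the native stop. Infiltrate it with and without the resistance gene, beside a known recognised pair.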